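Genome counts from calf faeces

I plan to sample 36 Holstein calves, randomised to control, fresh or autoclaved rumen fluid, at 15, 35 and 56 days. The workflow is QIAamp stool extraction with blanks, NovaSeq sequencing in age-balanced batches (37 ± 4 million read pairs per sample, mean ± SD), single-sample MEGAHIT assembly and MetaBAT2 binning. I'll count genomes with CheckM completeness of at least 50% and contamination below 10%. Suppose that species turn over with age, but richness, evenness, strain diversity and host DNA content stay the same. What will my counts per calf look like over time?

A bacterium leaving the calf meets oxygen, cooling and then lysis buffer. It may die, but its DNA remains countable. During a long warm wait, oxygen-tolerant cells could multiply and skew coverage, but that would take hours and would have to differ by age to create a trend. Prompt freezing makes it negligible.

At extraction, a tough-walled cell may stay intact while a fragile neighbour bursts, so species turnover could change which genomes you recover. To shift the total appreciably, however, one age would need a much larger share of resistant cells. Nothing you describe implies that, and consistent bead beating would reduce the possibility further.

Once its DNA is released, an organism's recovery depends mainly on coverage and on whether close relatives tangle its assembly. Your 37 million pairs give roughly 11 Gb, assuming 150-base reads, so a 3 Mb genome reaches tenfold coverage at roughly 0.3% of the DNA. With depth, richness, evenness, strain diversity and host content steady, about as many genomes should clear that bar each time.

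Expect approximately flat counts per calf across days 15, 35 and 56, probably several dozen per sample as a rough estimate. The identities will change, so each calf's cumulative catalogue will grow while its count per sampling stays similar.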